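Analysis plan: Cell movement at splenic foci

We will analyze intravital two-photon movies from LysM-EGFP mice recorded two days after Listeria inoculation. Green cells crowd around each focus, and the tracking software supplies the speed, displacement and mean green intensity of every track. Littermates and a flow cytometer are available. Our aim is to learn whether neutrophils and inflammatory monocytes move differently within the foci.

The usual approach would call bright tracks neutrophils and dimmer tracks monocytes, but that resting distinction is lost in established splenic Listeria infection. We expect largely overlapping intensities, so both speed estimates would describe mixtures.

Because evidence on the timing and extent of convergence is thin, we will first run flow cytometry on uninfected and infected littermates at identical settings, matching the imaging tissue, dose and day. Within CD11b-positive cells, we will define neutrophils as Ly6G-positive and Ly6C-intermediate, and monocytes as Ly6G-negative and Ly6C-high, without using EGFP.

For each mouse, we will divide the neutrophil median EGFP by the monocyte median. We will measure overlap by scaling identically binned histograms to sum to one and adding the smaller value in each bin. Uninfected controls must separate, and surface markers must resolve both populations after infection.

If overlap is substantial, we will report all green tracks together as myelomonocytic cells. Any claim about one subset's movement will require a second label or a depletion shown by surface markers to be selective.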